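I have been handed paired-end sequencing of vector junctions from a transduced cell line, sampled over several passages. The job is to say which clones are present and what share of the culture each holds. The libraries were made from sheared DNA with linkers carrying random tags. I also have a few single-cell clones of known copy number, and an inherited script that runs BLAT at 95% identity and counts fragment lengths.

My first worry is what that script discards. A clone's reads share one flank, so a local difference from the reference could fail them all, silently erasing even the largest clone. I will use BWA-MEM without an identity cutoff and filter on mapping quality and an intact junction. Before trusting any threshold, I will check that each control with k copies gives k major sites near 1/k each.

Large clones also exhaust the available fragment lengths, and correction may not rescue them. I will divide each site's distinct tags by the total across sites, with read fractions as a check.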